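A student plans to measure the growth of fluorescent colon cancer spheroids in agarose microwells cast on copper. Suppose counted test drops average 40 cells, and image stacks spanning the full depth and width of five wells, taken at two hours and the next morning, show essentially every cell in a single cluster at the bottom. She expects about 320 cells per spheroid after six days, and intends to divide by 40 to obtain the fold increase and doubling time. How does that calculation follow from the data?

Fold increase compares the cells in a spheroid at the end with the cells that founded it. A test drop measures the cells entering the well, so the derivation has to connect delivery to founding.

First, call the delivered count D and the number left outside the aggregate W. Each delivered cell either joins or does not, which gives a starting number of N₀ = D − W.

Second, consider when W matters. In agarose wells cast on copper, roughly a tenth to a half of the cells can lodge on the sidewalls, and most of those stay off the bottom for days. An image focused only on the spheroid misses them. With only that image, D would be an upper bound on N₀, and dividing by it could understate growth.

Third, find W for these wells. Her stacks cover everything from rim to floor, so cells on the walls would appear in them. At both times, essentially all the cells belong to the bottom cluster. W is therefore effectively zero, whatever makes walls catch cells elsewhere, and N₀ = 40 − 0 = 40.

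Fourth, divide the final count by the starting count. If she finds the expected 320 cells, the increase is 320/40, or eightfold.

Fifth, convert this to doublings. Their number is log₂(8) = 3, and six days divided by three gives an average net doubling time of two days. It is a net figure because the final count reflects both division and death.

Finally, record the basis for the calculation. She would report 40 cells seeded and 40 starting, with essentially none outside the aggregate at two hours or the following morning.

There is nothing to subtract and no reason to change how the wells are made. She should keep her copper mold and divide by 40 as planned.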